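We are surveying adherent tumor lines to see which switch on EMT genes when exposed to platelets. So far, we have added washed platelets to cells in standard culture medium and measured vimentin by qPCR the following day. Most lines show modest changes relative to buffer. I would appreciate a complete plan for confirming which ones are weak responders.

A quick ranking could blame the cells for a weakness caused by the medium. Its calcium can suppress platelet-driven induction, most likely by permitting activation while platelets are still in suspension. Optimize chelation before trying serum removal, extra platelets or thrombin.

1. Look up your medium's calcium concentration. The doses below suit DMEM, at about 1.8 mM, and must be lowered for media containing less.

2. Keep washed platelets at room temperature in PBS containing 0.2% disodium citrate and 1% BSA, at 2–4 × 10⁸/mL.

3. Refeed confluent cultures with about 440 µL per well in 12-well plates, or 220 µL in 24-well plates.

4. Directly before stimulation, bring wells to 0, 1, 1.5, 2, 2.5 or 3.5 mM EGTA. This is the decisive step. Near-equimolar EGTA, around 2 mM, may boost induction, but overshooting 3 mM can practically eliminate it. Multiply the desired concentration by the final volume and divide by the stock concentration. Thus, 2 mM in 480 µL needs 9.6 µL of 100 mM stock.

5. At each level, give separate wells platelets (about 2 × 10⁷/mL), buffer or TGF-β (20 ng/mL).

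6. Wash away platelets and extract RNA after 18–20 hours, as vimentin responds slowly. For protein, supply two volumes of fresh medium at 24 hours and collect on day three.

7. Pick the dose yielding the greatest platelet-induced expression without altering attachment, baseline or TGF-β induction. Titrate again if you switch media.

8. Check TGF-β pathway involvement with a 30-minute pretreatment in 5 µM SB431542.

9. Rank lines with their baselines in view, because abundant starting vimentin limits fold increases. E-cadherin need not decline.

The benefit is only preliminarily supported and its mechanism is unconfirmed, so measure it against your zero-EGTA wells. Chelation may also confound any aggregation or junction measurements you plan.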